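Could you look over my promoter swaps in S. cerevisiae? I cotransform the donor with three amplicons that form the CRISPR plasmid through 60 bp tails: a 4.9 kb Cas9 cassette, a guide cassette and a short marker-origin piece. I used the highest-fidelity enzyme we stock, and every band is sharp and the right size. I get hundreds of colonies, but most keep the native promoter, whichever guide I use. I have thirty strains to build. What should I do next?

Your Cas9 amplicon may lack complete overlaps, a loss too small for gels to show. The marker-origin piece can circularize anyway, giving unedited colonies.

1. Order 20-mers matching each fragment's outermost bases. Your tailed primers would conceal the defect by repairing it.
2. Amplify from each purified, diluted fragment, alongside water and a correctly assembled plasmid.
3. Wherever only the plasmid amplifies, remake that fragment from its original template with a different polymerase, even a less accurate one. Try PrimeSTAR GXL, then retest.
4. Compare edited fractions before and after, because support for this explanation is still slim.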